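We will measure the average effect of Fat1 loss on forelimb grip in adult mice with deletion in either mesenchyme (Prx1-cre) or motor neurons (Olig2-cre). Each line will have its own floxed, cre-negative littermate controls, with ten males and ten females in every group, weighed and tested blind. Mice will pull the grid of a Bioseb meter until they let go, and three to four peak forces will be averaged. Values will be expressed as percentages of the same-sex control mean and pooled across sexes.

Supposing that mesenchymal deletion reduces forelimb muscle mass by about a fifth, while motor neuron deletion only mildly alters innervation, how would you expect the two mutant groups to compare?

A grip meter records the peak force transmitted before the paws release, which depends on muscle cross-section, recruitment and the ability to grasp. Losing a fifth of muscle mass should cost roughly 15 to 20% of force if the gripping muscles share the loss. Mildly altered innervation should cost much less, because neuromuscular transmission has a safety margin and surviving axons can sprout.

Prx1-cre also acts in the precursors of limb bone and tendon, so altered paw mechanics could lower grip even with normal muscle. This limits attribution to muscle mass, but would tend to reinforce the predicted ranking. Body weights will expose any general size difference. With no functional defect, either mutant group should sit near 100% of its own controls.

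Pooling could conceal a sex difference, but cancelling the mesenchymal deficit would require opposite effects in males and females, which nothing here suggests. Deficits of 15% and 25% would simply average to 20%, and that average is the stated target. Same-sex normalisation and balanced groups make pooling appropriate.

The mesenchymal mutants should therefore be clearly weaker, at roughly 80 to 85% of control, while the motor neuron mutants should be near normal, at roughly 95 to 100%. Assuming 10 to 15% variation between animals, twenty mice per group gives a standard error of about 3 to 5 points for each mutant-control difference. The mesenchymal deficit should be detectable, whereas the motor neuron effect will probably be indistinguishable from zero, without implying normal innervation.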